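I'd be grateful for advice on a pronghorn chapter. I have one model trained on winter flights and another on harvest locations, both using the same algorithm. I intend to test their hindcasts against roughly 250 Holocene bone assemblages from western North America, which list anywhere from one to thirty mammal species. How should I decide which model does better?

Most people would first discard the short species lists, expecting sharper discrimination. For hartebeest tested against Holocene African fossils, that lowers specificity, the true skill statistic and AUC, although differences among training datasets persist. Treat a similar drop as possible for pronghorn.

Score all 250 assemblages first. Then hold the predictions fixed and rescore as you raise the minimum species count stepwise to between five and ten. Report every round, including the unfiltered one, with the share of sites containing pronghorn. Compare the models within rounds, and prefer the one that stays ahead.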